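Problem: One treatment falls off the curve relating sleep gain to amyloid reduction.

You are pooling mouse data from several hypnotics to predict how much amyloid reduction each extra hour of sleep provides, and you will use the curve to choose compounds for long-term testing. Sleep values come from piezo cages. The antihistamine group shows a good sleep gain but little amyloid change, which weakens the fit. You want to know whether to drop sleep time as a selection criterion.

Piezo sleep values are produced by software that looks for low movement and rhythmic breathing. A sedated mouse can show both while awake, so each drug's value may contain a different amount of false sleep. An antihistamine can thus sit too far along your sleep axis, distorting the slope and the compound ranking even if amyloid closely follows true sleep.

Check that axis before dropping the criterion. Extra piezo sleep in the dark phase is a warning of sedation, but its absence does not clear a drug.

1. Collect EEG/EMG together with piezo in some mice on vehicle and on every compound, following the original regimen.
2. Find each treatment's bias, piezo minus EEG sleep, for the light and dark phases.
3. Refit using corrected gain = piezo gain − (drug bias − vehicle bias), carrying forward the uncertainty.
4. Treat two compounds as equally sleep-promoting only when confidence intervals exclude important differences in EEG total and NREM gains.

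Evidence on the size of this error is limited, so measure it locally. An improved fit would support keeping the criterion, but would not prove that sleep causes the benefit.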